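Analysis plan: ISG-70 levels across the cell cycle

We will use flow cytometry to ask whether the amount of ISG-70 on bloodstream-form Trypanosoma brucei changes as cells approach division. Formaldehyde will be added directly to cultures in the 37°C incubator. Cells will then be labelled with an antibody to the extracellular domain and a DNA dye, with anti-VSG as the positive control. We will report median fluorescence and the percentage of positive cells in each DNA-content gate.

A quick reading of these samples could score cells carrying ISG-70 as negative. Fixation at 37°C can abolish its staining, probably because mobile VSG molecules become cross-linked over the shorter protein. A cytometer depends on antibody access just as a microscope does. Anti-VSG would still be bright, and Triton would not help, since it removes lipid and leaves cross-linked protein behind.

We will therefore amend the preparation so that cells are cold before any fixative reaches them.

1. Cool the centrifuge to 4°C. Put 6% paraformaldehyde on ice, along with PBS, pH 7.5, containing 10 mM glucose and 40 mM sucrose. Glucose guards against VSG shedding.
2. Dilute each culture immediately with five volumes of the cold buffer. Pellet at 4°C and wash once more in the cold to remove serum.
3. Resuspend gently in ice-cold buffer, add an equal volume of cold fixative to give 3%, and hold at 0°C for 10 minutes. Room temperature is not a safe substitute.
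4. Wash twice in cold buffer. Block in suspension for an hour in 5% BSA with 0.1 M methylamine, then label. Blocking and labelling can be done at room temperature.

Before comparing gates, we will split one culture between 0°C and 37°C fixation, each with and without 0.1% Triton, and acquire all four at the same detector settings. Secondary-only samples will define background. VSG should stain throughout, and tubulin should require detergent. ISG-70 signal that requires cold fixation but no detergent would fit shielding by the coat. This check matters because the effect is known from qualitative imaging of only two proteins, and its mechanism is inferred.

Cell-cycle comparisons will use cold-fixed samples labelled without detergent. Any claim of surface exposure will be confirmed by non-penetrating labelling, and we will not infer that antibodies can reach the protein on living cells.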